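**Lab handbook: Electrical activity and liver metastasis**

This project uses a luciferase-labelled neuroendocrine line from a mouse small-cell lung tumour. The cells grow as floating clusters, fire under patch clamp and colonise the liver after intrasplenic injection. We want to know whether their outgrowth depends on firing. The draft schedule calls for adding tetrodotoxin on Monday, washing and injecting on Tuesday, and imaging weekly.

Tuesday's wash releases the cells from a day of silence just as they enter the mouse. That can stimulate them and increase tumour burden, so use this schedule instead.

1. Express PSAM4-GlyR in the cells. This channel allows inhibition during growth, for which systemic tetrodotoxin is too toxic.
2. Confirm that its ligand, uPSEM817, suppresses firing, because the response depends on the chloride gradient.
3. Give 0.3 mg/kg intraperitoneally, five days weekly, from day three. This tests outgrowth. To test seeding, inhibit from injection onward.
4. Withdraw ligand in culture and follow phospho-CREB and calcium activity. Shorten dosing gaps if they overshoot, since weekends could otherwise become stimulation.
5. Give ligand or vehicle to mice bearing cells with or without the channel, to expose effects of either component alone.
6. Size the groups from a pilot, because the animal evidence covers few lines and few mice.
7. Conclude that firing promotes outgrowth if sustained inhibition lowers burden and the controls are unaffected. Greater growth after washout is consistent with that conclusion.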